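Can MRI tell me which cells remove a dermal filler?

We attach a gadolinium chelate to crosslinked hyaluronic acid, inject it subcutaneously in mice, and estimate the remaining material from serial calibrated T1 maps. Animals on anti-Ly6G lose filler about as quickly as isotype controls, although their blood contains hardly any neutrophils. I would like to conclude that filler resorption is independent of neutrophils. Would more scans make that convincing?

More scans would sharpen the curves without settling the question. Antibody treatment leaves some neutrophils entering the filler, each still able to make oxidants. If a few are enough, resorption will look normal on any instrument. A gel that barely responds to depletion can nevertheless persist for months when phagocytes cannot produce their oxidative burst.

I would proceed as follows, giving priority to steps 3 and 4.

1. Divide each animal's estimate of retained label by its early baseline. Record the time to 50% and the length of any initial plateau. Avoid relying on volume alone, since gels swell.

2. Recover fillers early and near the control half-life, and count each targeted lineage. Include intracellular Ly6G, because the injected antibody can mask surface staining. Calculate the residual fraction as the depleted count divided by the control count, and regard any remainder as potentially sufficient.

3. Scan gp91phox-deficient mice alongside controls of matching sex and background. This disables the burst in every arriving phagocyte, so prolonged retention points to an oxidase-dependent process.

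4. Inject filler after irradiation and stem cell transplantation. Collect implants while the signal is flat and again as it starts falling. Allow for a delay of a few weeks, and ask whether its end coincides with neutrophil arrival.

5. Follow labeled oxidized alginate in irradiated and healthy mice. It degrades by hydrolysis, so the rates should agree. If they differ, irradiation may be changing clearance more generally.

Today you can say that depletion of circulating neutrophils had no appreciable effect and left their role open. A block in step 3 and coincident recovery in step 4 would support a key role for functional neutrophils.

The underlying evidence covers few animals, one material and one site. Both interventions also reach other phagocytes, so test neutrophil-restricted deletion or rescue with normal neutrophils before claiming specificity.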